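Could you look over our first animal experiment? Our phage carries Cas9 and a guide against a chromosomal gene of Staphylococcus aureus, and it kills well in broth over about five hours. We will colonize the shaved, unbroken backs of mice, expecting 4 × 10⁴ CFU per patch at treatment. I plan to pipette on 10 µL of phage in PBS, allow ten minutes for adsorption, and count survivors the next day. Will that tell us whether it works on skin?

I would replace the PBS with a hydrogel. Your droplet can dry in about 15 minutes, and adsorption is only the start: the bacteria must then make Cas9 and its guide, which probably requires hydration. A good construct could show no killing even at a multiplicity of infection (MOI) of 500.

1. Choose a sterile, water-based gel without antimicrobials, and confirm that your phage and strain tolerate it.
2. For an MOI of 500, gently mix 10 µL at 2 × 10⁹ particles/mL into 40 µL of gel just before use. Prepare non-targeting phage and phage-free gel identically.
3. Under anesthesia, cover the whole patch and leave it wet. Let each mouse recover alone without loose bedding.
4. Pilot whether the site stays moist for your five hours. If not, add gel or a non-absorbent cover in every group, and recover bacteria from covers too.
5. Subtract mean log₁₀ CFU with targeting phage from that with non-targeting phage.

The evidence is limited, and gel may also help through retention. Adding both phages in PBS will show whether the vehicle matters.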